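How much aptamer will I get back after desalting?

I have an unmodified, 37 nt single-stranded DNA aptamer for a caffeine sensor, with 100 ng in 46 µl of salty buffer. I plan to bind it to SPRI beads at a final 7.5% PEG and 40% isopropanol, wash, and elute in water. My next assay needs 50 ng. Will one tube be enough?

Best answer: Probably not, because you would recover only about a tenth. Although 40% isopropanol sounds generous, binding falls steeply with length, and a 37-mer needs about 48% just to reach half recovery.

Use at least 51%. For your 46 µl, add 150 µl of bead suspension (20% PEG, 2.5 M NaCl) and 204 µl of pure isopropanol, which keeps PEG at 7.5%. Expect roughly four-fifths back. Your beads or the aptamer's folding could shift that, so compare input and eluate by fluorometry before discarding the supernatant.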